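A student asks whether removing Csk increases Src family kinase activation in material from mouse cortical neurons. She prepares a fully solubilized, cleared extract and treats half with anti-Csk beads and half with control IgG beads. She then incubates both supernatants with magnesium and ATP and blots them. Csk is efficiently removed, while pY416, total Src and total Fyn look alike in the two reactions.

**1. When can a bulk pY416 measurement hide an effect of losing Csk?**

It can do so when Csk is depleted in living neurons. Activation is then concentrated near the plasma membrane, and unaffected internal kinase probably dilutes it. Surface biotinylation, lysis without SDS, and comparison of the streptavidin pull-down with its input can reveal that local change.

**2. Does that concern apply to her samples?**

No. She removed Csk after dissolving the cells, and both reactions took place in well-mixed solution. There was no plasma membrane or perinuclear compartment left to respond differently, so an aliquot represents the entire reaction.

**3. How should she analyze and interpret the blot?**

She should quantify unsaturated bands, divide pY416 by total kinase, and compare depleted with mock-treated reactions across independent extracts. If the fold change stays near one, she should report no detectable increase under these incubation conditions, with a confidence interval. That conclusion applies to her extract and does not settle what Csk does in intact neurons.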